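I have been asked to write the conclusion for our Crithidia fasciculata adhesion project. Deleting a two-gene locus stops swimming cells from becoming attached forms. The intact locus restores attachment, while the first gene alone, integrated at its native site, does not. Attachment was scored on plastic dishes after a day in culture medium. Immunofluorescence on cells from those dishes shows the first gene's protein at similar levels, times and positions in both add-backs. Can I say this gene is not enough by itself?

A failed rescue only supports that claim if the protein was present where the cells were asked to develop. I would doubt this if we had checked protein in culture and then scored attachment in mosquitoes. Trypanosomatids control expression mostly after transcription, so a construct that works in medium may give no detectable protein in a gut, even while its RNA is present.

Here, though, the staining and the attachment scores come from the same dishes. There is no change of environment between the validation and the phenotype. The protein appears at the right time and place, and its level resembles that of the whole-locus line, which does attach. That line also shows that the defect can be repaired by returning the deleted DNA.

I can therefore take the ordinary reading, and insect dissections would add nothing to it. I will put the staining beside the attachment counts and write, "The first gene alone is insufficient to restore attachment in the deletion background under these culture conditions."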